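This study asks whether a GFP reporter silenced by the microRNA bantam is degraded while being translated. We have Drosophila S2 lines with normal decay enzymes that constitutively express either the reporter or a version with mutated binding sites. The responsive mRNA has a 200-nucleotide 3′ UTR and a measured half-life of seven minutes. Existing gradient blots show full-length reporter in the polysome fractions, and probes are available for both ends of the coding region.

We will stop transcription for about one half-life before arresting ribosomes. Arrest alone would leave new transcripts flowing into the full-length pool, so a blot without visible fragments would be uninformative. The intact fraction remaining after t minutes is approximately 2^(−t/7), and we accept losing about half during the interval to gain a higher proportion of intermediates.

1. We will add actinomycin D to 5 µg/mL seventeen minutes before harvest, with no prior treatment to slow elongation.
2. Seven minutes later, we will add emetine to 100 µg/mL, leaving both drugs present for the final ten minutes.
3. Parallel cultures will receive either a three-minute interval between the drugs or emetine only. This comparison is needed because the enrichment has been shown only qualitatively, mainly for a single reporter.
4. Cells will be lysed in hypotonic buffer with 0.2% Triton X-100, and cleared extracts will be fractionated on 15–40% sucrose gradients.
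5. We will compare absorbance traces with and without actinomycin D. If the drug alters the polysome profile, we will shorten the treatment.
6. RNA from each fraction will be blotted and hybridized separately with the two probes. We will adopt the condition with the highest ratio of fragments to full-length mRNA that retains adequate signal.
7. To test for active translation, we will substitute harringtonine at 2 µg/mL for five minutes in place of emetine. Translated reporter should shift toward lighter fractions.
8. The mutated-site line will undergo the chosen schedule and should give far fewer fragments if bantam drives their formation.

We will interpret shortened polysomal species detected only by the 3′ probe, together with satisfactory controls, as evidence of 5′ to 3′ decay behind ribosomes. We will not derive steady-state levels or decay rates from band intensities, because the treatment enriches fragments by design.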